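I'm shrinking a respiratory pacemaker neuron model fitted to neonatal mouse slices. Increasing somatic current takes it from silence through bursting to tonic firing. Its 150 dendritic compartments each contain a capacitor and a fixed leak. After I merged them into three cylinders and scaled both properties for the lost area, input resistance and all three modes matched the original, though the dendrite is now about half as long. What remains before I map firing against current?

Rejecting this model for its shorter dendrite would discard a sound reduction. Lost length can eliminate a firing mode when it pulls a dendritic spike generator toward the somatic one, and that is when a long, thin, active coupler helps. Your dendrites contain only capacitance and fixed leak, so they cannot generate spikes.

Keep your three cylinders and area scaling, and go ahead with the map. Use finer current increments near the two transitions, and spot-check those points in the detailed model as you would for any reduction.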